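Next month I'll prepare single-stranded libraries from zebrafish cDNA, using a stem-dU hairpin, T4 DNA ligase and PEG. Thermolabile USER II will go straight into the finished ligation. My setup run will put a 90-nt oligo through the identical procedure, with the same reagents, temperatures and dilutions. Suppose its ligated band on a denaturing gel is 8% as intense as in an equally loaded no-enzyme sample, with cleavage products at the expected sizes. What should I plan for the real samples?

With that reading, keep adding the enzyme directly. Your cleaved fraction would be 1 − 0.08, or 92%.

Direct addition does fail in Quick Ligase/PEG reactions that have been heated to 95°C and diluted twofold, where only about a tenth of the ligated product opens. People can miss this by testing free adapter in fresh buffer, which cuts almost completely. Their remedy is column purification followed by digestion in CutSmart.

Your measurement, however, is on ligated product carried through your exact procedure. It answers the question that a free-adapter test cannot, regardless of what blocks digestion in other reactions. A column would add handling and lose material without solving any problem you have.

Write down the setup run's buffer, volumes, temperatures, enzyme amount and incubation time, and use those settings for the zebrafish samples. Save the paired gel lanes as your record of cleavage. Then ligate the cDNA, add USER II to the finished reactions, incubate as in the setup run, and continue to PCR.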